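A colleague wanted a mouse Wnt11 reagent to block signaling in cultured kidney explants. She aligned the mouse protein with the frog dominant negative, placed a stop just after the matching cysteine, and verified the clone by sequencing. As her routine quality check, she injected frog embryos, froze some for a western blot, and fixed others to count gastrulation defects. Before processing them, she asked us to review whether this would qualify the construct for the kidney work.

It would not yet qualify. Active Wnt11 also disrupts gastrulation, and a single clone cannot reveal whether a nearby stop works much better. Even clean truncations behave differently across orthologs: removing another 12 residues, including the cysteine, improves the human inhibitor and impairs the frog one. That narrow evidence cannot settle the mouse endpoint.

She should add a stop about 12 residues earlier and one or two neighbors, all free of vector-encoded tails. She should then inject equal mRNA doses dorsally into siblings, including full-length mouse Wnt11 and the frog inhibitor. On a blot against a shared epitope, each band should be divided by its loading control and compared with full length.

The deciding phenotype is pitx2c, scored as left, right, bilateral or absent. She wants a well-accumulating protein that increases absence, since bilateral staining suggests excess activity. Reduced organizer nodal1 after plasmid injection and wild-type rescue would strengthen the case. Pilot rates should set embryo numbers, and the chosen construct will still need validation in explants.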